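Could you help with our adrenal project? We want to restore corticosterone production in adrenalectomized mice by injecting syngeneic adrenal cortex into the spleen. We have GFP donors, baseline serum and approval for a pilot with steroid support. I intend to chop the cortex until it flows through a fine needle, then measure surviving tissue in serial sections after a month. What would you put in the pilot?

Make fragment size the main variable. With thyroid, the spleen supplies blood in about two days, and overcutting appears more dangerous than a hypoxic core. Pieces of 0.2 mm tend to be lost, whereas 0.7 mm pieces survive and will squeeze through a slightly narrower 20G bore.

Labs have had mixed results, and adrenal cortex may behave differently, so test it directly. Inject equal masses at several sizes, including the largest you can deliver without bleeding. Keep the needle constant where possible, and choose by viable tissue and necrosis at four weeks.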